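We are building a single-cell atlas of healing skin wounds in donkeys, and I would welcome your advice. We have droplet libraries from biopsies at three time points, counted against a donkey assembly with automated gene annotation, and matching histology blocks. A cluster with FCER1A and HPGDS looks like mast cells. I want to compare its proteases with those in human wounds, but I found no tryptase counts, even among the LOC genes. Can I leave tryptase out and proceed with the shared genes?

Hold off, because your searches have not covered genes that already have a name. An annotation can give a locus an unrelated gene's symbol, and all its counts then go under that symbol. In the horse reference EquCab3.0, tryptase appears to have become RET in this way. I do not know whether your donkey reference has any such error, but you can find out.

1. Secure the cluster's identity by adding MS4A2, LTC4S and GATA2 to the two markers you have.

2. List its markers in descending order of fold change. Tryptase is usually among the strongest, so concentrate on highly ranked names that seem foreign to mast cell biology. RET deserves a glance, but any symbol could be involved. Product descriptions may simply repeat a mistake.

3. Find out what each suspect encodes, as the conclusion rests chiefly on this. Translate its coding sequence from your reference, and align it with both human tryptases and the human protein whose name it bears. A tryptase should be around 275 residues long, match the tryptases closely and retain the catalytic triad of histidine, aspartate and serine. Other serine proteases share that triad, so the overall match matters too.

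4. Use `FeaturePlot` and `VlnPlot` with the symbol currently in your matrix. Its expression should overlap MS4A2 and FCER1A.

5. If both protein and expression fit, present it as tryptase with the annotated symbol in parentheses. Update your gene table before joining the human data or analysing pathways, or those counts will be compared with the wrong human gene.

Such evidence is persuasive but indirect, so avoid specifying TPSAB1 or TPSB2. If no candidate passes, report that tryptase could not be identified with this reference. Also count mast cells in your histology sections before interpreting cluster size, since dissociation and capture can lose them.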